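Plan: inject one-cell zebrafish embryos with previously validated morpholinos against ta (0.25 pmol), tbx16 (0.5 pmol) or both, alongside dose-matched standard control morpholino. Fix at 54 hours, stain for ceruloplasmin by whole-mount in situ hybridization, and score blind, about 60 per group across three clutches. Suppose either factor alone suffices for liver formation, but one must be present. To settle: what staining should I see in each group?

Let's start with the logic. Ceruloplasmin marks the liver at 54 hours, so if either factor suffices, we lose that patch only when both are depleted. Now we ask what else separates the doubles from their comparators.

They receive more morpholino, 0.75 pmol or roughly 6 ng. Matching the control to that total cancels injection and bulk load, though not sequence-specific toxicity. Could that erase a liver? Two validated reagents, each tolerated alone, would have to combine to kill or arrest the tissue in most embryos. At this ordinary dose that is unlikely, and we would expect accompanying head necrosis and general deterioration. Severe trunk and tail loss is expected from removing both factors, so it doesn't itself indicate toxicity.

Equal age also needn't mean equal stage or anatomy. However, ceruloplasmin is detectable in the liver by roughly 32 to 36 hours, so delay would have to approach a day to make it disappear. A few hours would only shrink the patch. Displacement is more likely, since both genes affect left-right patterning, so we should count liver staining on either side or at the midline.

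We should therefore see a clear, usually left-sided liver patch in controls, and retained staining in both ta and tbx16 single morphants, possibly smaller, displaced or bilateral. Most double morphants should show absent or nearly absent liver staining, with occasional remnants from incomplete knockdown. That pattern would support redundancy, though it wouldn't show that the factors act within liver cells themselves.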